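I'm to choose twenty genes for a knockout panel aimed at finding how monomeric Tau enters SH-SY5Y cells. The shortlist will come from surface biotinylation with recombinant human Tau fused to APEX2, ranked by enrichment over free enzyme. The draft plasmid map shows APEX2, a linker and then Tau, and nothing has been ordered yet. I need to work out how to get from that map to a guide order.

I should redraw the map with APEX2 at Tau's C-terminus and confirm binding before I choose any genes. Every knockout depends on the bait having sat where Tau sits. The drafted N-terminal arrangement can wipe out binding to these cells, however safe its distance from the heparin-binding repeats looks. The C-terminal fusion binds in a dose-dependent way.

Ranking against free enzyme wouldn't rescue an inactive bait. I could still sort the table and take the top twenty, but I might spend months knocking out background proteins.

So my first experiment will be a blot. I'll expose cells to the fusion, plain Tau or free APEX2, all near 200 nM, for 30 minutes at 4 °C. After cold washes, I'll run the lysates with the inputs and an untreated sample. If the fusion falls well short of plain Tau, I'll check its integrity, then rework the tag and test again.

Even a working fusion may miss some partners, so absence from my list won't exclude a gene. I'll order guides only from a screen whose bait binds like plain Tau and above free enzyme.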